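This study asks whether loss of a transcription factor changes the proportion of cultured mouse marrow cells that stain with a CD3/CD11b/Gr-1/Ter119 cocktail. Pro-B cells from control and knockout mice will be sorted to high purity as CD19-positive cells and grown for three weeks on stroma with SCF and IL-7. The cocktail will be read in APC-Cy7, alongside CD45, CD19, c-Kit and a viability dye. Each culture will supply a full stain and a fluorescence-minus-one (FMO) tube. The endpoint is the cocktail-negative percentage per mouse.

Gates will be set on the FMO. That choice would be unsafe for marrow progenitors kept for weeks in IL-3, where accumulating mast cells bind antibodies nonspecifically and appear dimly lineage-positive. An FMO misses such binding, so those cultures need heparin and a boundary taken from matched isotypes in the otherwise complete panel. The present cultures start from purified B-lineage cells and receive IL-7 without IL-3. They are not expected to yield mast cells, and neither their age nor the APC-Cy7 label justifies changing the control.

Cells will be Fc-blocked, stained and compensated in the usual way. Analysis will be restricted to live, single, CD45-positive events, with stromal cells excluded. The boundary will sit just above the negative population in each culture's FMO and will be applied unchanged to its full stain. Fresh marrow will confirm that the cocktail resolves true positives.

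The endpoint will be calculated as 100 times the events below the boundary, divided by all analyzed events. Genotypes will be compared with the mouse as the experimental unit.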